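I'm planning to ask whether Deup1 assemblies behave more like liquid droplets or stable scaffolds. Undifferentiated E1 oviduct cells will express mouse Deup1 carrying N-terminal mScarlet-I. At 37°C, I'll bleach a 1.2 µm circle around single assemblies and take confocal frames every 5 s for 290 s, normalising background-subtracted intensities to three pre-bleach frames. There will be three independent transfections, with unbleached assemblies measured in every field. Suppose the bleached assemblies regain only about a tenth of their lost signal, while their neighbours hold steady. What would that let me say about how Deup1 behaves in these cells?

You could say that Deup1 assemblies in these cells behave like stable scaffolds, with little exchange of subunits over about five minutes. Roughly 90% of the signal would be immobile on that timescale, which argues against a freely exchanging liquid droplet.

A typical liquid condensate of this size replaces much of its bleached protein within seconds to a couple of minutes. Diffusion through the cytoplasm across 1.2 µm takes around a second or less, so your 290 s window gives unbleached molecules ample time to arrive. Even recovery too fast for your 5 s interval would show up as a high plateau. The steady neighbours tell you that bleaching during acquisition or general focus drift is not hiding recovery.

You are measuring a fusion protein, so could the tag be what holds it in place? To do that, it would have to turn a fluid assembly into a nearly static one, most plausibly by adding strong contacts between molecules. mScarlet-I is an engineered monomer with little tendency to self-associate, and a bulky group at the N-terminus is more likely to obstruct contacts than to lock them together. Deup1 also has extensive coiled coils that readily explain stable packing. The tag might shift the kinetics somewhat, but it is an unlikely cause of such a large immobile fraction, and I would keep the interpretation.

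Plot the bleached and unbleached traces together, and report the fraction recovered at 290 s for each of the three transfections. I would not fit a half-time to so shallow a curve. Because you bleach whole assemblies, the quantity measured is exchange with the surrounding pool. A suitable statement would be: "In undifferentiated E1 cells, mScarlet-I-Deup1 assemblies recovered only about 10% of their bleached fluorescence within 290 s, consistent with a stable scaffold whose subunits turn over slowly."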